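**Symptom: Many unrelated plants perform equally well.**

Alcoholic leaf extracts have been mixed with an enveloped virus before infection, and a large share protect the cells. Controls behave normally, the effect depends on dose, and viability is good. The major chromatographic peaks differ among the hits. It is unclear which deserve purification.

**Possible cause:** Green tissue commonly yields pheophorbide A, which is potent enough, even with dark incubation, to produce these hits without being a major peak. Protection alone therefore ranks them poorly.

**Remedy:** Determine each extract's pheophorbide mass fraction by calibrated HPLC, and multiply by the dose. Convert that concentration into predicted protection using a pure-compound curve run under identical conditions. Subtract prediction from observation, working below the curve's plateau. Purify strong hits whose remainder clearly exceeds uncertainty.

**Check:** Not every laboratory sees this effect, so confirm that your standard is active at the concentrations present.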